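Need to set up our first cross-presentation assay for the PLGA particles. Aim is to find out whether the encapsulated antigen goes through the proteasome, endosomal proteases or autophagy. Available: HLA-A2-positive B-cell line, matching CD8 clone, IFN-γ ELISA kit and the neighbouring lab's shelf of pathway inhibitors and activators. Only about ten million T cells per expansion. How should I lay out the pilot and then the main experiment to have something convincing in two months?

I would spend three weeks establishing a reliable signal, because B-cell lines often cross-present poorly. Freeze the clone in aliquots and check that it responds after thawing and resting overnight. At 20,000 cells per well, one expansion gives 500 wells before losses.

1. In weeks 1 and 2, titrate particles with 6-hour and overnight loading. Coculture 50,000 B cells with the clone for 18 hours in triplicate. Include empty particles, soluble antigen, T cells alone and a minimal peptide titration. If only peptide works, switch to HLA-A2-positive monocyte-derived DCs.
2. In week 3, check drug toxicity and confirm that the signal survives fixation (0.5% paraformaldehyde for 10 minutes, glycine quench, three washes). Fixing stops processing from resuming after washout.
3. In weeks 4 to 7, run at least three independent experiments at a subsaturating particle dose, adding drugs 30 minutes before loading. Try three concentrations around 200 nM epoxomicin for the proteasome, 50 μM leupeptin for endosomal proteases and 1 μM MRT68921 for autophagy. Pair each with half-maximal peptide controls, since a drop there indicates effects beyond processing. Normalise both to vehicle, and attribute to processing only differences between them that labelled-particle uptake cannot explain.
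4. Use week 8 to confirm the main hit with an unrelated inhibitor, such as bortezomib, E-64d or SAR405, respectively.

Bafilomycin and chloroquine cannot separate endosomal processing from autophagy. If you borrow rapamycin as an activator, plan for lower IFN-γ, at least with unfixed B cells, because it can suppress even peptide responses despite washing and normal viability. An autophagy claim also needs LC3 flux and ATG5 or ATG7 depletion, so start that early.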